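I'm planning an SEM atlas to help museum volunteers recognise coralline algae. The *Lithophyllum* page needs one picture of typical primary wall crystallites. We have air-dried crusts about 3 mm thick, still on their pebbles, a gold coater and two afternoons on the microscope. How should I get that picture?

You are asking one small patch to represent an organism built of several tissues. When a structure looks different from place to place, the most plentiful tissue tends to supply the picture, whether or not it shows the structure well.

Most of your fracture will be perithallus, where primary crystallites can look ragged or granular even in a specimen with rhomboidal plates. Your volunteers could learn the wrong shape for the genus.

Take the picture in the hypothallus, where the plates tend to be most regular. Fracture a crust vertically, find the cells growing directly on the pebble, and magnify a boundary between neighbouring filaments. In the outermost wall layer, look for thin rhomboids about 0.3–0.4 µm across, seen face-on. Results differ between labs, so check several cells against the same crust's perithallus before choosing, and name the tissue in the caption.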